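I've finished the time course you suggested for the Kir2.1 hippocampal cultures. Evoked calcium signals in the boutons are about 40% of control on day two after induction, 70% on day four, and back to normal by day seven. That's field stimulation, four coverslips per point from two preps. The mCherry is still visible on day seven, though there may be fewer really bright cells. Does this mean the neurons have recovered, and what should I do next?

Not necessarily. The bouton signal has recovered, but that could reflect loss of silencing or real compensation. With fewer bright cells, my first suspicion is that Kir2.1 expression has fallen or the strongest expressers have died, leaving you sampling weaker ones. Visible mCherry doesn't establish that the channel is still working.

1. Patch mCherry-positive cells and controls on days two and seven, about ten per group. Measure resting potential, input resistance, rheobase and the current blocked by 100 to 200 µM barium. If that current has faded, you've lost the manipulation. If it persists while responses recover, compensation is likely. Count spikes against injected current too, since boutons may regain their calcium signal without firing returning to normal.
2. Count red cells and measure their brightness at fixed settings, ideally following the same fields. Disappearing cells suggest toxicity, so induce less strongly. Dimming suggests falling expression, so refresh the inducer, every two days if it's doxycycline.
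3. Vary stimulus strength, since the day two deficit may be failure to spike. If stronger pulses restore it, threshold is the issue. Compare the fraction of boutons responding separately from their amplitude.

If you can't patch, image before and after barium with synaptic blockers present. A boost beyond that in controls on day seven suggests Kir2.1 is still active.

Add a third prep before concluding, with age-matched controls, ideally expressing non-conducting Kir2.1, and treat preps as your replicates.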